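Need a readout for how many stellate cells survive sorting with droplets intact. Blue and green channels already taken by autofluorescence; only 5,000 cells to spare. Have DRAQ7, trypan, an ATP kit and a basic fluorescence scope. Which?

Use DRAQ7 on the scope, and score droplets in the same cells. Its far-red signal avoids your autofluorescence, and imaging catches cells that exclude dye but have ruptured droplets. Check first that you have a Cy5-type filter and a camera, since you won't reliably see DRAQ7 by eye.

- Put about 1,500 cells per well into two wells of a clear-bottomed 384-well plate, in roughly 40 µl of phenol red-free medium with serum. Sort straight in if you can, because spinning loses buoyant cells.
- Add DRAQ7 to 3 µM, leave for 10 minutes in the dark, and image without washing.
- Kill another 500 cells with 0.1% Triton X-100 to set the exposure for a positive nucleus.
- Take brightfield, far-red and green images at 20x or 40x, then the blue retinoid image last. It bleaches within seconds under UV, so focus in brightfield.
- Score at least 200 cells as live with fluorescence confined to distinct, refractile droplets, live with diffuse or absent droplets, or dead. Opaque cells that glow throughout don't count as intact, however bright. Check near the surface for floaters too.

Report the first group as a percentage of all cells scored, beside a little pre-sort suspension treated identically. That comparison separates sorting damage from isolation damage. Also compare the total cells per well with the number deposited, because cells that burst completely vanish from the count and flatter your viability. If these are enlarged, green cells from fatty mouse liver and many look opaque, try capping side scatter, since the most granular events tend to emerge that way.

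Keep the remaining 1,500 in culture and stain them the next morning, since some damaged cells take hours to die.

If you have no far-red filter, use trypan in brightfield. Mix a small, concentrated sample 1:1 with 0.4% dye and score blue nuclei and droplets within five minutes. Photograph autofluorescence beforehand, as trypan quenches green. I'd skip the ATP kit here, because it lyses the cells and tells you nothing about droplets.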